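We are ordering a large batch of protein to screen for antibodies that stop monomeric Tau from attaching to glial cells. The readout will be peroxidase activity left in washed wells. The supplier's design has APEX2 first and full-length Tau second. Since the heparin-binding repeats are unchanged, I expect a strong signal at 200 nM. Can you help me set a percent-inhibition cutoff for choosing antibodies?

Switch the design to C-terminal APEX2, and test small lots of both orientations before ordering or setting a cutoff. Intact repeats do not guarantee binding: N-terminal APEX2 can eliminate it, probably by blocking a separate binding region, leaving nothing to inhibit. Evidence across cell types is lacking, so use your glia. Apply both fusions and free enzyme at matched doses around 200 nM for 30 minutes at 4 °C, wash cold, correct for specific activity, and subtract the free enzyme signal. Buy the fusion showing dose-dependent binding, then base your cutoff on its control-well variability.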